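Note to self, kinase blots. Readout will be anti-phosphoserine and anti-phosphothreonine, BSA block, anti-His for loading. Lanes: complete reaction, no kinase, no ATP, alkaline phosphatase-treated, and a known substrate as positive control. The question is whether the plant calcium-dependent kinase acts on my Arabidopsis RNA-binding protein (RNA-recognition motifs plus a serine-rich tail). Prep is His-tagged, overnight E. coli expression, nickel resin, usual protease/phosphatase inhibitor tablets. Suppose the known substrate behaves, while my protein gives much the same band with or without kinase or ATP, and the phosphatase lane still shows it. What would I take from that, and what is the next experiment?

Before it meets the kinase, the protein spends a night in E. coli. Phosphorylation there is usually limited, but a serine-rich tail could acquire some, and the RNA-recognition motifs could pick up bacterial RNA. Both could survive nickel purification. So could some phosphatase inhibitor, particularly if the tablets were used beyond lysis, and phosphate from a purification buffer would also inhibit alkaline phosphatase.

In the reaction, the protein may gain phosphate, remain unmodified, or have its sites already occupied or shielded by RNA. The known substrate shows that the kinase, calcium and ATP work, but says nothing about the state of this preparation. A band without kinase or ATP means that most of the signal does not arise in the reaction.

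In the phosphatase lane, persistence suggests that the antibodies are binding unphosphorylated protein, which is plausible for a heavily loaded serine-rich sequence. However, real phosphate would also persist if the phosphatase were inhibited or denied access. Even successful dephosphorylation of the known substrate would not exclude inhibitors arriving with the test protein. BSA removes the concern about milk phosphoproteins, and anti-His checks loading, but neither distinguishes these explanations.

On the blot, either kind of background could conceal a real addition, and general phospho-antibodies can miss sites altogether. Cross-reactivity is the likelier explanation, but the result does not show whether the protein is a substrate.

The next experiment should therefore measure phosphate by intact-protein mass spectrometry. Treat the preparation with nuclease, repurify it with a high-salt wash into inhibitor-free kinase buffer, and compare complete, no-kinase and no-ATP reactions. Additions of 80 Da that require both kinase and ATP would establish phosphorylation in vitro. If the controls already carry such additions, dephosphorylate the cleaned protein, remove the phosphatase and repeat. If the protein has its unmodified mass throughout while the known substrate is phosphorylated, the band was antibody background and the kinase does not detectably act on it under these conditions.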